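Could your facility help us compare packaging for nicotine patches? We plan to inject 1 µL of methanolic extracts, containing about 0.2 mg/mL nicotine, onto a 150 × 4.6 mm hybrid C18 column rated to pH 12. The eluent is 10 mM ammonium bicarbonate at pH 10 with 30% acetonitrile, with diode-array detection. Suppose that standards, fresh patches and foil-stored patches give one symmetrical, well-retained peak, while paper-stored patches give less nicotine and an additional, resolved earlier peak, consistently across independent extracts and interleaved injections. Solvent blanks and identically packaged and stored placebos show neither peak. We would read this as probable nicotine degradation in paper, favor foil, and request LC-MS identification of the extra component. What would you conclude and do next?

Less nicotine alongside an earlier peak fits conversion to a more polar product, but it is also what you would see if nicotine itself split into two peaks. A strong injection solvent or a mismatch in protonation can cause that. Here, though, you inject only 1 µL of methanol containing about 0.2 µg of nicotine into a column holding roughly 1.5 mL of liquid. The eluent is buffered about two units above nicotine's known pKa of around 8, and the column tolerates that pH. With symmetrical peaks from standards and the other extracts, splitting is very unlikely.

Something migrating from the paper or forming in the adhesive could also add a peak, but it should appear in the identically stored placebos. Carryover and instrument drift do not fit the clean blanks and interleaved injections. Degradation caused simply by extraction should affect fresh and foil-stored patches too, and independent extracts argue against a preparation accident. The extra component thus appears to require both nicotine and storage in paper.

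Nicotine is also volatile and can pass into or through paper, which would lower its peak without any chemical change. That alone would not create a new component, although it could occur alongside degradation, and these data would not apportion the loss. It does not threaten your decision, because foil preserves the nicotine in either case, and you are not claiming that the new peak accounts for everything missing.

The remaining question is what the component is. Familiar oxidation products such as cotinine and nicotine N-oxide would be expected to elute earlier under these conditions, but retention cannot identify them. Your proposed LC-MS addresses exactly that, including the remote possibility that nicotine releases or reacts with a packaging constituent. Ammonium bicarbonate is volatile, so the separation should transfer readily.

On those results, I would be fairly confident that some nicotine degrades in paper, and more confident still that foil is the better package under your storage conditions. Go ahead with the comparison, favor foil, and submit the extra peak for identification.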